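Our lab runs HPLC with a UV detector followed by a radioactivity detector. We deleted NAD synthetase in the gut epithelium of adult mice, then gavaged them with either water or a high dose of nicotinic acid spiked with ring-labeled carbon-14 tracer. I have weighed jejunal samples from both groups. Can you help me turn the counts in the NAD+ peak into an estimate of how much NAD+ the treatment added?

You will need the UV trace, because the added NAD+ may not be radioactive. Intestinal BST1 can trade the radioactive base of nicotinic acid riboside for the animal's own nicotinamide, giving nicotinamide riboside that reaches NAD+ without synthetase.

Calibrate the UV peak with NAD+ standards, divide by tissue weight, and subtract the water group's mean from the treated mean. Report that gain with its confidence interval. Then convert counts to labeled NAD+ per tissue weight using the dose's specific activity, and subtract this from the gain. A large nonradioactive remainder suggests exchange, provided radioactive nicotinic acid riboside and nonradioactive nicotinamide riboside also increase.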